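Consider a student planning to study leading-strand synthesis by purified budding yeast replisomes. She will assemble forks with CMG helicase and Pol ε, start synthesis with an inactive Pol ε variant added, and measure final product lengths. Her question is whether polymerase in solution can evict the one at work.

Short final products cannot establish eviction, because dead enzyme can simply block extension after the resident leaves. In some replisomes, even a polymerase that binds briefly by itself resists displacement, and its uninterrupted runs measure longer with competitor. The yeast fork therefore needs its own test.

Sample over time, comparing several dead-enzyme doses with matching active doses and a washed reaction lacking competitor. Suspect replacement when growth starts normally and levels off regardless of dose. If shortening is immediate and dose-dependent, challenge washed complexes. Accept eviction only when they stop before unchallenged ones.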